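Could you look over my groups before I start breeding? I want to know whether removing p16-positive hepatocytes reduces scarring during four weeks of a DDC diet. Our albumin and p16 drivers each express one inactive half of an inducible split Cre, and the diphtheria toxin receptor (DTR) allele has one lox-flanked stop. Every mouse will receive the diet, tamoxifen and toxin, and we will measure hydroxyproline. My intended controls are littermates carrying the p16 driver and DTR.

Go ahead with those controls. Dropping the tissue driver is risky when that driver removes one of two stops by itself, leaving a whole lineage more exposed to leaky receptor expression than it is in controls. Your albumin driver supplies only half of Cre and removes nothing alone. Nontarget hepatocytes therefore retain the same stop in both groups, and any read-through affects them equally. Your choice also matches the p16 allele. Keep the diet and injection schedules identical, assay the samples blind, and compare hydroxyproline as planned.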